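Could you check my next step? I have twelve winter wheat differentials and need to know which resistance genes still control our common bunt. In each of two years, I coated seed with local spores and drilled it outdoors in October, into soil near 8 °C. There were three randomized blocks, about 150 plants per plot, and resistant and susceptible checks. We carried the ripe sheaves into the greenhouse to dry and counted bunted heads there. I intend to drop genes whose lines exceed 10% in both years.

Your rule suits these data. That cutoff becomes misleading when inoculated seedlings spend weeks in constant cold and then grow indoors, because some genes that protect a crop can fail under those conditions. Your plants were drilled outdoors in October and entered the greenhouse only as ripe sheaves, long after infection was settled. You have field results, so go ahead.

1. For each plot, calculate 100 × bunted heads / total heads. One bunted spikelet is enough to count a head.
2. Average the blocks for each line, keeping the years apart.
3. Confirm that the resistant check stayed low and the susceptible check was heavily infected. If the latter fell below about 50%, distrust that year's passes.
4. Call a gene overcome if its line exceeded 10% in both years, and keep it if the line stayed at or below 10%.
5. Sow borderline or inconsistent lines outside again next autumn.

Your conclusions cover the spores you used. Other regions and dwarf bunt need their own tests, and pooled spores can conceal a rare virulent race.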